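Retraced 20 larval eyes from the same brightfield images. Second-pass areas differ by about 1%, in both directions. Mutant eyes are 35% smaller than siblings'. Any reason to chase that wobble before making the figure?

No, go ahead and make the figure. A 1% difference in both directions is ordinary tracing noise, mostly from deciding where the edge falls, and it suggests no systematic drift between passes. Your 35% effect is far larger, so further retracing won't change the conclusion.

- Use the first pass throughout, or average both passes if every eye was traced twice. Repeat tracings don't add to your sample size.
- Plot one point per larva, averaging the eyes if you measured both, and show the group means with 95% confidence intervals. If you have several clutches, mark them by color or symbol.
- Show representative mutant and sibling images at the same magnification and orientation, with a scale bar. An outline on one eye makes clear what you measured.
- Say "35% smaller in area" in the text, since readers might otherwise assume diameter.

Keep the retracing data, because it gives you a useful methods sentence: "Repeat tracing of 20 eyes from the same images gave areas that differed by approximately 1%."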